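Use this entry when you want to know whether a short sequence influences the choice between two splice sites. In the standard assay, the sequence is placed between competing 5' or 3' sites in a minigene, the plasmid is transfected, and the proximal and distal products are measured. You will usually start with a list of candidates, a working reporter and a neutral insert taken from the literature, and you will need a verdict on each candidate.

1. **Search your controls for intronic as well as exonic motifs.** Include the literature insert and the junctions made by cloning. "Neutral" may mean only that exonic enhancers and silencers were avoided, leaving hundreds of short conserved intronic elements unchecked. Search whole families, since a representative can miss a match.

2. **Build a motif list if you have none.** From mammalian alignments, tally words of five to seven bases within 400 intronic bases on either side of internal exons. Keep those conserved more often than other words of that length (chi-squared, Bonferroni-corrected p below 0.001). Unusual conservation suggests function.

3. **Run six to nine unrelated, length-matched controls, each in triplicate.** Never skip this, because a clean search does not guarantee an inert insert. An active control usually suppresses the intron-proximal site. Used alone, it hides suppressors and makes inert inserts resemble enhancers.

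4. **Examine the controls first.** Compute distal / (distal + proximal) for each. Reclassify any with both a motif and the predicted shift, and say that you did. Show unexplained outliers, since hiding them understates the background variation.

5. **Test candidates against the mean of the retained controls.** A t test at p below 0.01 is suitable. Weigh each effect against differences between control sequences, because close replicates demonstrate only precision.

6. **Test again against the most suppressive retained control.** This identifies the calls that hold under a demanding baseline.

7. **Word a tie carefully.** If a candidate equals one suspect control, write that the two are indistinguishable and its activity is unresolved. If that control is a known suppressor, add that the candidate may suppress too, and retest against a panel.

Expect that a couple of your controls may be active, although that estimate rests on little evidence. Position, flanking sequence and cell type can alter direction and strength, so measure the bias in your own reporter. A hit does not establish a function in the native gene.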